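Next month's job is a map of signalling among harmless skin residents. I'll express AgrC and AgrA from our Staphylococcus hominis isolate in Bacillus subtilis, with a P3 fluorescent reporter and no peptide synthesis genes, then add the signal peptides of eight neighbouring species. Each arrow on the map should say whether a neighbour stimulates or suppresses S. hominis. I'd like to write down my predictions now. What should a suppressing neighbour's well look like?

Most likely it will look like the solvent well, since these cells make no signal for it to suppress. But it could be bright. Some native inhibitors activate B. subtilis receivers carrying group-I receptors from S. aureus or S. epidermidis. For my S. hominis receptor, that is a risk to check rather than a prediction. Either way, one well per neighbour won't tell me which arrow to draw.

The useful prediction is that a suppressor will lower the response to the isolate's own peptide. So I need that peptide alone, each neighbour's alone, and each mixture. A neighbour that brightens cells by itself but dims the mixture may be a partial agonist in my reporter, and it stays among the possible suppressors.

I also need to know how much room there is for a drop. I'll compare uninduced, induced, and induced plus cognate wells first. If the cognate barely doubles the induced background, I'll try reducing induction and check that inhibition is still detectable. The arrows that matter go on the map once an S. hominis reporter confirms them.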